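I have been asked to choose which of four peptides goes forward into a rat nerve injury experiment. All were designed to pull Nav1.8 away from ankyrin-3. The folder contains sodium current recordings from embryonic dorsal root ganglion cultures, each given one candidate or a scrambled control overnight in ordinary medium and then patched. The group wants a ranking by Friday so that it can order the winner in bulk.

What catches my eye is that these neurons were never injured or stimulated. Loosening the ankyrin-3 attachment lowers conductance in sensitized cells and does little at rest, probably because ankyrin protects newly delivered channels from endocytosis. Ranking these files would mostly rank noise, and an apparent winner might simply be toxic or block the channel.

The order should wait for new recordings. I will give each peptide for 24 hours at a dose that stimulated cells tolerate. Just before patching, each coverslip will get 250 µM 8-Br-cAMP for 30 minutes at 37°C. I will stagger the coverslips and measure tetrodotoxin-resistant conductance in small neurons, alternating with same-day scramble.

The evidence behind this is slim, so I also want a few resting groups. They will show whether stimulation raises control conductance and whether any candidate suppresses current at rest. Then I can rank by culture-adjusted reduction against stimulated scramble, allowing extra cells for four comparisons. If the candidates cannot be separated statistically, I will report a tie.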